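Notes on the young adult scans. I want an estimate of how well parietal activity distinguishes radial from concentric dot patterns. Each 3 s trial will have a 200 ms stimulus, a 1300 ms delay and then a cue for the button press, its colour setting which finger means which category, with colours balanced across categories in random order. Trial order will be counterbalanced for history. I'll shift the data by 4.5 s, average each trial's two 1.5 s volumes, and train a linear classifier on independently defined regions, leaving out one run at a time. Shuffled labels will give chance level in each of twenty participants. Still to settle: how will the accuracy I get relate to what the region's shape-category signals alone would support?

What will my classifier actually see? It gets blood oxygenation from about 4.5 to 7.5 s after stimulus onset. The response is slow enough that the pattern, the colour cue and the button press all contribute, so the 1300 ms delay won't separate them. Parietal cortex carries finger signals, and I have to ask whether those could pass for shape.

Suppose the region had no shape information at all. Because the colour sets the mapping and is balanced across categories, radial and concentric trials would contain each finger and each colour equally often. Neither would predict the label. Category can be recovered from finger and colour together, but that is an exclusive-or relation, and additive finger and colour responses give both categories the same mean pattern, leaving a linear classifier essentially nothing to use. Nor can a participant prepare a particular finger before the cue. A motor contribution would need a sizeable, consistent finger imbalance between categories, which occasional errors are unlikely to produce. I would therefore expect about 50%, matching the shuffled labels.

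Could something hide a real signal? With trials 3 s apart, neighbouring responses overlap considerably. Counterbalancing history stops those neighbours from systematically predicting the current label, so they mainly add noise, as do the finger and colour responses. That probably costs some accuracy compared with widely spaced trials, but it won't manufacture an effect. Holding out whole runs also keeps overlapping trials from straddling training and test sets.

So I expect my accuracy to be a fair, somewhat conservative estimate of what the region's shape-category signals support at this trial spacing, with no appreciable inflation from button presses. I can run the plan as written and read reliable performance above the shuffled level as information distinguishing radial from concentric patterns.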